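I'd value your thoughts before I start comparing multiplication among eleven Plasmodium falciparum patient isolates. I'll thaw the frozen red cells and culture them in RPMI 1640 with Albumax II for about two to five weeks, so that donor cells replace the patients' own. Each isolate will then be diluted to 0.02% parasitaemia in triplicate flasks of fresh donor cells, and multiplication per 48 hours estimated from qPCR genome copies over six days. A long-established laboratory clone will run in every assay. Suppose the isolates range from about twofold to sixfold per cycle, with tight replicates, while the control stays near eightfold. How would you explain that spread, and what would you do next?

My first reading is that the isolates really differ in how well they multiply. Patient cells have been replaced, the low starting density avoids crowding, and a steady control argues against assay drift. Eightfold is unsurprising for a clone long selected in culture.

Could the faster isolates simply have had longer to adapt? The widest gap is three weeks, or roughly ten cycles. A mutant starting at one in ten thousand with a generous 30% advantage would gain only about fourteenfold in that time, remaining well below 1%. Such takeovers generally need months. Expression states and the proportions of coinfecting clones can shift sooner, but I wouldn't expect those extra weeks to triple the rate.

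Next I'd repeat the fastest and slowest isolates from second vials, noting culture age, and genotype them. Then I'd compare merozoites per schizont, invasion efficiency, cycle length and gametocyte commitment to find the cause. The first reading holds: the spread most likely reflects intrinsic differences among the isolates under these culture conditions.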